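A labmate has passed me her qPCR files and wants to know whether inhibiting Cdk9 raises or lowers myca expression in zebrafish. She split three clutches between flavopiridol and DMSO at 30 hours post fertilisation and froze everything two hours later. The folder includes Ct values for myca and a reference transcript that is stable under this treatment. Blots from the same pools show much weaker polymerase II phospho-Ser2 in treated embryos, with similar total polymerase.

Is there any reason to doubt a straightforward comparison? There would be after days in flavopiridol, when Ser2 phosphorylation can recover and an expression change can reverse. Even a day can be enough for a transcript to rebound in cancer cells given other CDK inhibitors. These embryos, however, were frozen after two hours, and their own blots show reduced target phosphorylation. This is already the early, inhibited sample from which I would want to read direction, so no further time course is needed.

I will do the usual calculation. For each pool, ΔCt is the myca Ct minus the reference Ct. Within each clutch, ΔΔCt is the treated ΔCt minus the DMSO ΔCt. Provided both assays amplify efficiently, the fold change is 2 raised to the power of minus ΔΔCt. I will calculate the mean and confidence interval on the ΔΔCt scale, with clutches as replicates.

A fold change convincingly below one means that acute treatment lowers myca, consistent with Cdk9 supporting its expression. I will not claim direct regulation, since flavopiridol has other kinase targets.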